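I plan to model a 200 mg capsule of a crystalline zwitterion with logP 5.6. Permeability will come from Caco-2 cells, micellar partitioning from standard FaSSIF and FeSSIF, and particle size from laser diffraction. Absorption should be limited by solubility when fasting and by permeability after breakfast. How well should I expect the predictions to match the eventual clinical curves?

One of your inputs comes from a mixture simpler than the one it represents. The effect of any missing ingredient then becomes a hidden error, which surfaces only where that input controls the outcome.

Here the media lack intestinal fatty acids, and partitioning matters mainly during fasting. I would expect the fed curve to be little affected, while suspecting that the fasted prediction will run high, making breakfast look less important than it is. Good fed agreement would not validate the coefficients.

That direction rests on thin evidence and needs measuring for your compound. Oleic acid can cut a lipophilic zwitterion's fasted solubility by about half. In fed medium, together with cholesterol, it can cause a severalfold fall near pH 5 and a severalfold rise at pH 6–7.

Alongside your standard media, prepare fasted medium with 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, and fed medium with 6.5 and 0.72 mg/mL. Give each pair its own fit, starting from fasted pH 6.5 and fed pH 5. Run both sets of coefficients, and judge them against the fasted clinical curve.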